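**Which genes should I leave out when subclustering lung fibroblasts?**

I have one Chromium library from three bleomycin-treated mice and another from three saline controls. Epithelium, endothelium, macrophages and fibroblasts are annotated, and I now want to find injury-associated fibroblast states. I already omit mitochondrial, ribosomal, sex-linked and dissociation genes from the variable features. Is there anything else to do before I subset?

A technical shift in a library tends to appear in all its cell types, however unrelated they are. Your other lung cells can therefore reveal problem genes that a standard list misses.

While you still have the full object, run `FindMarkers` between libraries within each of your four populations. Collect genes with log2 fold change above 1 in every population, or below −1 in every population. Keep any that form a recognizable program, since lung injury can cause widespread inflammation. Treat a few unconnected genes as suspects.

Exclude those along with Cmss1, Cdk8, Gm42418 and Malat1. The first two are easily mistaken for biology, yet they can climb across an entire mouse library and split your fibroblasts by sample. Take them out of `VariableFeatures` before scaling and PCA, retain their counts, and distrust them as treatment markers.

Support for these particular genes is only observational, so cluster with and without them and see whether your injury state keeps coherent markers. Separating bleomycin from batch with confidence would take replicate libraries.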